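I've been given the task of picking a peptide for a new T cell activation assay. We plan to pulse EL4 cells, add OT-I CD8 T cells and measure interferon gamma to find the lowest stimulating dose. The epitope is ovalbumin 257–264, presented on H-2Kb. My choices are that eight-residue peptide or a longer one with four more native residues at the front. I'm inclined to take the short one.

Would I miss those extra residues? I would with the class II ovalbumin epitope on I-Ad, where leaving just two residues before the core makes the peptide about sevenfold weaker for DO11.10 cells. That groove is open-ended and lets a flank extend outward.

H-2Kb, however, is class I. Its closed groove holds the peptide's own N-terminus in a pocket, so I have no flank to preserve, and an extension would generally need trimming to fit well. I'll order exactly 257–264, with free termini, and titrate it as usual.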